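Loose carotenoid can cling to a photosystem through several purification steps. If one strain consistently carries more, every replicate spectrum suggests a change in built-in pigment, and only further purification exposes the mistake.

Similarly, cells resting on an epithelial sheet can take up a reporter and be counted as deliveries to the sheet. Counting more flattened images won't help, whereas side views will. In each case, something adjacent is reproducibly included.

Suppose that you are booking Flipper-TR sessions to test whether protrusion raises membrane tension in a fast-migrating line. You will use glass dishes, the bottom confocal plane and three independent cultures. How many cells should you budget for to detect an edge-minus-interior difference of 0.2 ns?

First ask what the edge region contains, because replication only sharpens a signal borrowed from a neighbour. Like the pigment or the overlying cells, upturned free membrane probably adds to your edge reading. On glass it reads about 0.25 ns longer than adhered membrane, so you could reach significance with no protrusive tension at all.

Expect a 1–2 µm rim even at still or retracting edges. It can't be washed off, so book shape-matched, actin-arrested cells in every session, using 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Subtract their profile, and measure the roughly linear decline extending about 10 µm inward. Calculate your sample size from the variation in that corrected slope, between cells and between cultures, in a pilot.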